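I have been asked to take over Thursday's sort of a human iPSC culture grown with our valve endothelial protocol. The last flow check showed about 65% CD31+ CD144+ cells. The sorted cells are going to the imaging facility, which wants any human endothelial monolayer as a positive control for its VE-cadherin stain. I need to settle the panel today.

Do I need more than the usual two markers? Valve protocols yield vascular endothelium alongside endocardial cells, and CD31 and CD144 capture both. That matters when someone treats the pool as endocardial, for instance in a bulk expression profile or a valve-specific assay. For that work I would collect LEPR+ CLDN5− cells and exclude CLDN5+ ones, avoiding NPR3 because valve endothelium lacks it.

The facility, however, wants any human endothelium that shows VE-cadherin. That protein is CD144, and both subtypes have it at their junctions. A vascular cell serves this purpose as well as an endocardial one, and nobody will draw a conclusion about valves. Extra gates would only cost antibodies, setup time and cells that I need for a confluent layer.

I will use the standard panel of viability dye, CD31 and CD144. I will gate live singlets, collect all the double-positive cells and plate them densely enough to form junctions. The label will read "iPSC-derived endothelial cells."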